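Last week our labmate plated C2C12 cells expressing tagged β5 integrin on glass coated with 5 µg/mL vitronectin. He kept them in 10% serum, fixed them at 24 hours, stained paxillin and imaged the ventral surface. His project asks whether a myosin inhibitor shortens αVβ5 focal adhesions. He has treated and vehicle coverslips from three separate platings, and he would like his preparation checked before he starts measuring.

A one-day culture on vitronectin causes trouble when the aim is to see large non-canonical αVβ5 networks. In serum-grown C2C12 cells, those take around ten days to develop on that surface, and fibrillar collagen I is the quicker route. Our labmate is measuring focal adhesions, however, and these are just what vitronectin provides after one day. His coating and fixation time suit his question, so he can analyze the coverslips he has.

He should subtract background, segment the paxillin signal with one thresholding rule for both conditions, and retain the objects that also contain tagged β5. Paxillin is the right guide because it marks focal adhesions and is absent from the non-canonical structures that share this integrin. He should then measure the long axis of each object and take the median for each cell.

Finally, he should average those values within each plating and compare inhibitor with vehicle across the three platings. Recording adhesion number as well will show whether the treatment removes adhesions altogether. The review calls for no change to his preparation.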